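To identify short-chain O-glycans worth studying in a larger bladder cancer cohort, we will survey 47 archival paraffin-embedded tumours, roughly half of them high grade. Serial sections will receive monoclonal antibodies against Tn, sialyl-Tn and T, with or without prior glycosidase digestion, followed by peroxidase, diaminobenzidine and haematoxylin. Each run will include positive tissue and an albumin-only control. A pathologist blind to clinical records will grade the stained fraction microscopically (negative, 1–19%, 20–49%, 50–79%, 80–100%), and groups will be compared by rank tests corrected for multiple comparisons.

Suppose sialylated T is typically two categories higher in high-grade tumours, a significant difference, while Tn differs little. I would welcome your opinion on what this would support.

A sialylated T glycan begins attached to a protein in or on a tumour cell. Between resection and fixation it may encounter sialidases, but ordinary delays are unlikely to strip it extensively. Formalin then crosslinks its carrier while leaving the sugar largely intact. Solvents remove many glycolipids, whereas protein-bound O-glycans generally survive embedding, storage and dewaxing. To create the observed difference, handling would have to remove much of the antigen selectively from low-grade tumours, and nothing described suggests that.

On the slide, the glycan remains hidden from anti-T until sialidase, presumably the glycosidase used here, removes its cap. It then looks identical to T that was never sialylated. The digested section therefore reports both forms, and sialylated T is inferred from the gain over its undigested neighbour. Abundant native T could mask that gain or be mistaken for it, but the paired sections already reveal this. Incomplete digestion would mainly weaken the signal in both groups.

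Finally, the deposited stain is judged by eye. Another reader might move a borderline tumour by one category, and morphology reveals grade even when records are hidden. However, a typical two-category shift, such as from 1–19% to 50–79%, would require a large and consistently directed error. Ordinary disagreement would mostly blur the difference, so subjectivity is an unlikely explanation.

The result would support an association between high grade and more widespread sialylated T, as measured by sialidase-dependent staining, and would justify taking this antigen into the larger cohort. Tn would have lower priority as a grade marker, although 47 tumours cannot exclude a modest difference. The larger study can then test whether sialylated T adds information beyond grade and stage, since this survey does not establish prognostic value, a causal role or the carrier proteins.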